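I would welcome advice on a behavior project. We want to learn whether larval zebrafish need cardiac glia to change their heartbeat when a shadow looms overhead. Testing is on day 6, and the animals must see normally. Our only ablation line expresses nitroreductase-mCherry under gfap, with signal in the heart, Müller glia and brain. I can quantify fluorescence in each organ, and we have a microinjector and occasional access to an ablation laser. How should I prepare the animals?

Because your assay needs vision, the usual metronidazole bath is a poor choice. It would attack retinal and brain glia, so a weak response could reflect impaired sight. Use the microinjector to place the drug in the caudal vein, which can deplete the heart's labeled cells without measurably depleting the eye's.

The heart probably sees a concentrated pulse, while the eye gets the diluted remainder. This is why neither a whole-animal dilution estimate nor the drug's ability to penetrate neural tissue should deter you.

1. During days 3 to 5, compare single and daily injections at several doses with matched vehicle.
2. On day 6, calculate 1 − treated mean / vehicle mean from background-subtracted fluorescence in each organ. Adopt the minimum effective cardiac exposure.
3. Size the retinal comparison as 16 × (standard deviation / smallest important difference)². If those are 15% and 10% of the control mean, use 36 larvae per group.
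4. Sparing is not firmly established, so examine the retinal confidence interval, image the brain and test vision.
5. Repeat the shadow assay after cardiac laser ablation, alongside laser controls.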